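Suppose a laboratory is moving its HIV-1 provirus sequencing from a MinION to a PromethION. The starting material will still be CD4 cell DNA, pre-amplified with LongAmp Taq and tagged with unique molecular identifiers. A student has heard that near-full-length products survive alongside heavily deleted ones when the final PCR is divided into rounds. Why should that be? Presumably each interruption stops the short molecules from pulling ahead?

Long products do survive. Four ten-cycle rounds retain bands from 700 bp to 10 kb and supply enough DNA for nanopore sequencing, and changing the sequencer does not alter that PCR. The reason is unsettled. Interruptions may restrain short molecules, but long extensions and size-selective cleanups could be responsible instead. What splitting demonstrably improves is yield, so keep every element. Skip size fractionation, which wastes scarce template, and run all four rounds with ten-minute extensions at 65°C and 1.0× bead cleanups, carrying 10 µl of each 30 µl eluate into fresh mix.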